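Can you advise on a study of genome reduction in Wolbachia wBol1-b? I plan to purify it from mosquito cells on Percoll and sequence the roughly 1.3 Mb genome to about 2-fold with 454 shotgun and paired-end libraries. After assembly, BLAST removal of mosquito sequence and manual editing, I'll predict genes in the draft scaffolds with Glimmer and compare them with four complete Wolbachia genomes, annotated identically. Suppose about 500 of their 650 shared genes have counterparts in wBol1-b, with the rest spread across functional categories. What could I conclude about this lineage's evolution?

The 2-fold coverage is what decides this. Even with perfectly random sampling, the fraction of bases never read is about e⁻², or 14%, and residual mosquito reads and uneven coverage would make it worse. Gaps would occur roughly every kilobase or two, so many ordinary genes would be broken or missed. Uncorrected 454 homopolymer errors would add false frameshifts, and paired ends can bridge gaps without supplying the missing sequence.

Your 150 missing genes are 23% of the shared set, a shortfall that these effects could readily explain. Their spread across functional categories also fits random sampling, and genes retained in four other Wolbachia are among the least likely to be dispensable. Identical annotation cannot compensate when only one genome is incomplete.

You could report about 500 shared genes as detected, but could conclude nothing about genome reduction. Sequence to roughly 30-fold or more, then search both reads and assembly for each missing gene. Accept a loss only where continuous, well-supported sequence shows a deletion or an inactivated copy.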